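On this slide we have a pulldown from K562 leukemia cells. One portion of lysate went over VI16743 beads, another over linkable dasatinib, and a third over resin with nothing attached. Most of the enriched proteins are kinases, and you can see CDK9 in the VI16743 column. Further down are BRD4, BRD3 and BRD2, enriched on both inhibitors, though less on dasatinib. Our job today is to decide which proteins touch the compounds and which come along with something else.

You may want to say that CDK9 brought them. But broad-spectrum beads collect CDK9 anyway, and BRD2 and BRD3 lack the motif linking BRD4 to it. Very different kinase inhibitors, these two included, enrich the whole trio, and bromodomains can accept compounds with no obvious acetyl-lysine mimic. So call all three putative direct binders. I say putative because we have only enrichment. Next, titrate a BET inhibitor and, separately, a selective CDK9 inhibitor. A direct binder should leave with the first and stay put while the second strips away CDK9.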